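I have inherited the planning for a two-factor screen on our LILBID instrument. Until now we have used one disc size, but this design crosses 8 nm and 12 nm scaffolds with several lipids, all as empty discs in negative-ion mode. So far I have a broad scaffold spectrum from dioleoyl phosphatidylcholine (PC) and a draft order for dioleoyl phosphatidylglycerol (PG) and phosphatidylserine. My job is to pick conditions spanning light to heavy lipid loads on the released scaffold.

My instinct says the anionic lipids will supply the heavy end through salt bridges and hydrogen bonds. But those headgroups add no retention, so this order would buy me three nearly equal loads. I need to vary chains. Dimyristoyl PG should roughly halve the load, and the smaller scaffold should trim it further. Shortening PC's chains would barely help. I'll make small dimyristoyl PG discs my light end and large dioleoyl discs my heavy end. The evidence is slim, so I'll first replicate those extremes at one laser energy.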